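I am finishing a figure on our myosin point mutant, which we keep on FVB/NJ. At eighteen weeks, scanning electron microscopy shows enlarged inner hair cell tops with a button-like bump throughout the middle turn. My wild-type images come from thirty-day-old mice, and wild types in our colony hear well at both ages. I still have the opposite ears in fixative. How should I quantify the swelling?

Ordinarily you would score against your young controls, but that risks counting age as damage. Healthy FVB/NJ cuticular plates can enlarge and form knobs by about four months while hearing stays good. Evidence comes from one colony, so check yours by imaging eighteen-week wild types at the same position and angle. Set area and knob criteria from them, then divide affected cells by cells examined. For ambiguous bumps, examine radial sections of both genotypes by transmission electron microscopy. Normal plates remain dense and homogeneous, whereas pathological ones may be discontinuous or displaced.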